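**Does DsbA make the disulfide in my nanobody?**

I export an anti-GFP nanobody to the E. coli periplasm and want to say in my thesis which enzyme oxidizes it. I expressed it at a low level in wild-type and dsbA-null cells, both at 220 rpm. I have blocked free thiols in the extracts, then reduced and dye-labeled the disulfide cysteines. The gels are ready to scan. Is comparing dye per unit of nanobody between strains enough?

A drop would be informative, but equal signals would not exclude DsbA. With plenty of oxygen, some of its substrates oxidize without it quickly enough to look normal at harvest, even at identical shaking speeds.

Repeat the experiment with both strains in sealed screw-cap tubes with no headspace, keeping your 220 rpm pair for comparison. Use a dilute inoculum in glucose medium, and add any inducer before capping. Monitor duplicate tubes. By OD600 0.4, while cells are still growing, uncap and immediately mix 1.8 mL with 200 µL of ice-cold 100% (w/v) TCA. Chill for 20 minutes or longer, then label normally.

Reference your signals to abundant cytoplasmic proteins, and divide wild-type dye per nanobody by the mutant value for each growth condition. A consistent ratio of at least 1.5 supports DsbA involvement. If it appears only in sealed tubes, don't claim a requirement in air.

Your nanobody may not behave like the few native proteins known to do this. Check the setup with OmpA, which should lose the most dye in the sealed mutant.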